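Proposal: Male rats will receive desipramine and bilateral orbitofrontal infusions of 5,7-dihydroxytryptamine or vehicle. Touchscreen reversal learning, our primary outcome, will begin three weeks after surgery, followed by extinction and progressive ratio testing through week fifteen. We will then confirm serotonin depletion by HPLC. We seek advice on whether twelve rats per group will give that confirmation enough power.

Review: The calculation depends on a difference surviving a long, unsampled interval. Wherever a system can clear or repair a change, the final sample understates what came before. In bacteria making the brown pigment pyomelanin, the precursor can peak at first color and be gone from a dark culture, probably through oxidation, so late analysis suggests the wrong pathway.

Your transient quantity is the serotonin deficit. Orbitofrontal depletion is roughly 80% at three weeks but can disappear by about three months, although medial prefrontal cortex recovers only partly. You could reject a successful lesion, and no number of rats would prevent that.

Expect near-sham values at week fifteen, and exclude nobody for them. Add an identically infused cohort with its own shams, collected as reversal begins. For 80% power at a two-sided alpha of 0.05, each group needs about 16 × (SD/difference)² + 1 rats. An illustrative SD of 30 percentage points and an 80-point deficit give four. Substitute your own variance and allow for attrition.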